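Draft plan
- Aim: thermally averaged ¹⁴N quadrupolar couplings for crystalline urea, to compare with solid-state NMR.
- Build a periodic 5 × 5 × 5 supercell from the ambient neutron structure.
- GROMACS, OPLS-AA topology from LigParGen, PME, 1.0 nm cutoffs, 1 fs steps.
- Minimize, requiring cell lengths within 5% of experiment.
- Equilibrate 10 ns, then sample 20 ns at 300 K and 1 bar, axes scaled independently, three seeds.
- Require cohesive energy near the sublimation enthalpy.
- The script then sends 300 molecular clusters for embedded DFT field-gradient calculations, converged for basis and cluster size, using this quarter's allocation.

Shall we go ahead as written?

Urea's tetragonal cell measures roughly 0.56 by 0.56 by 0.47 nm, so the shortest supercell edge is about 2.35 nm. That accommodates a 1.0 nm cutoff provided the box keeps its shape. The time step is conservative, the sampling is ample for vibrations and librations, and basis and cluster convergence are already covered.

The weaker link is whether the sampled solid will still be the experimental crystal. The nitrogen field gradient depends on amino-group geometry and on the surrounding hydrogen bonds. In urea, planar molecules form an open network in which each oxygen accepts four hydrogen bonds. LigParGen supplies generic bonded terms and fixed charges that were not fitted to preserve this unusual arrangement, so there is a real risk that the model prefers another packing.

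Neither acceptance test would reliably reveal that. Minimization finds a nearby stationary structure, and a symmetric starting point can retain good cell lengths even when thermal motion would destabilize it. The subsequent 10 ns at 300 K, with independently scaled axes, gives molecules the opportunity to rotate and the lattice to deform, after the only structural test has been passed. Cohesive energy is a poor backstop because different hydrogen-bonded packings often lie within a few kilojoules per mole. Three seeds could simply agree on the same wrong structure.

The script would then spend the quarter's allocation on well-converged couplings for a different solid, and any disagreement with NMR could be misread as thermal averaging. The trajectories needed to exclude this will already exist, so inspection costs very little.

The dynamics should go ahead, but the automatic DFT submission should wait for one comparison of each production run with the neutron structure, covering mean cell lengths, equality of the two basal axes, molecular orientations and planarity, and hydrogen bonding. If the experimental packing survives, submit the 300 clusters as planned. If it does not, switch to a force field parameterized for crystalline urea and repeat the dynamics, releasing the allocation only when the same comparison passes.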